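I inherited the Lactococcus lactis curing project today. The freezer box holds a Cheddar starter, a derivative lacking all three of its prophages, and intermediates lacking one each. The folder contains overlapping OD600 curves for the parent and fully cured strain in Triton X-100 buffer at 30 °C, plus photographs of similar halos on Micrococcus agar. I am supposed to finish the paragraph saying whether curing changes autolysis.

I cannot write "no change" yet. Triton permeabilizes membranes, so it could erase a membrane-dependent difference, and halos could miss that too. Plain buffer at 30 °C will probably give too little lysis to help. The comparison I most need is detergent-free buffer at 37 °C.

I will grow three independent cultures per strain to OD600 0.6, wash them, and resuspend to 0.7 in 50 mM potassium phosphate, pH 7.0. Each gets tested with and without 0.05% Triton on both a 30 °C plate and a 37 °C plate. From blank-corrected readings every 15 minutes, I will calculate percentage lysis as 100 × (1 − ODt/OD0). Any gap within a condition must stand out from culture variation and recur another day.

A gap only without detergent, given those halos, would suggest a membrane change. That is still a hypothesis drawn from one strain family. I would then run the intermediates under the revealing condition and restore the implicated prophage, since curing can introduce other mutations. My paragraph will make no claims about cheese.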